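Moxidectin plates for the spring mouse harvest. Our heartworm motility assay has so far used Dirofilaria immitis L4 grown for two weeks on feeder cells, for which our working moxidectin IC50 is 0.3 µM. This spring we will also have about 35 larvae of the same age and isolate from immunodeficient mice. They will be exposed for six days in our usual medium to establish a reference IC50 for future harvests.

1. Dose at 0.3, 3, 10, 30, 60 and 100 µM, plus vehicle, with five larvae each. Expect an IC50 in the tens of micromolar, which a series centred on 0.3 µM would miss. Cultured larvae stay motile but are stunted, which probably makes them unusually sensitive.
2. Before harvest, check the top doses in complete medium, because moxidectin dissolves poorly. Add 200–300 µM only if it stays dissolved, and record concentrations as nominal.
3. Match the vehicle to the highest solvent level so that solvent injury is detectable.
4. Run cultured larvae alongside, comparing length and moulting to confirm the developmental difference. This also checks the sensitivity gap, for which evidence is limited.
5. Fit day-six percentage immotile as bottom + (top − bottom) × C/(IC50 + C), where C is concentration.
6. Check that responses straddle 50%, since extrapolation is unreliable. If they stay below it, report the IC50 as above the highest usable dose. Without an upper plateau, label it approximate.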